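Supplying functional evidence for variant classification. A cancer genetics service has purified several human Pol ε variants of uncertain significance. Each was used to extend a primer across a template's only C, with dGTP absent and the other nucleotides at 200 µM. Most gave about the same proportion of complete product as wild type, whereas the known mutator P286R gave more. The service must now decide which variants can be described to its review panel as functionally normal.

The natural first move is to call everything resembling wild type normal, trusting P286R as the positive control. Yet an enzyme with no exonuclease activity could pass that test. Wild type traverses C about equally well, mainly by incorporating A. A strong mutator can stand out there while simple proofreading loss stays hidden.

Classification should therefore await measurements at a unique A, G or T, each without its complementary dNTP. Include wild-type and exonuclease-dead controls, matched for polymerase activity. Reports are inconsistent across laboratories, so establish that these controls differ on each template.

Use 200 µM of the remaining nucleotides and a several-hundredfold DNA excess, sampling every minute for four minutes at 37 °C. Express bypass as 100 × full-length / (full-length + stalled). Average the values if they remain constant as products accumulate and primer is far from exhausted.

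Elevated bypass supports impaired fidelity, but does not measure cellular mutation rate or clinical severity. The tumour hypermutator V411L, for instance, bypasses no more than exonuclease-dead enzyme.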